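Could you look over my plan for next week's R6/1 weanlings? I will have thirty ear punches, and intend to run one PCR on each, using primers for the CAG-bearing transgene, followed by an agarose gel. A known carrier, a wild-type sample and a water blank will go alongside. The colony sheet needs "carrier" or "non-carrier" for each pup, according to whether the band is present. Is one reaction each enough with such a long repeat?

Yes. Extra reactions become a concern when you measure individual peaks in a broad, somatically expanded trace, as from striatum, where peak heights and positions vary somewhat from one PCR to the next. Your call depends only on whether a band is there, and a slight change in its size or shape won't alter that.

Confirm that the carrier control gives the transgene band and that the wild-type and water controls don't. Repeat ambiguous samples, or the batch if a control fails, as you normally would. Go ahead with one reaction per pup.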